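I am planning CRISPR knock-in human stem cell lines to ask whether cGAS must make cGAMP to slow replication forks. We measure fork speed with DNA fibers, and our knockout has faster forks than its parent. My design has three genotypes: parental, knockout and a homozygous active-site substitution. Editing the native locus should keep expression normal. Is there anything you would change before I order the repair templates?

Add alleles that stop cGAMP production by different mechanisms, above all a single substitution at a residue that contacts the activating DNA, away from the active site. Native expression controls the amount of protein, but an active-site edit can still alter its conformation or binding. Fast forks in that line alone would leave the role of catalysis unresolved.

1. Screen several single DNA-contact substitutions for loss of activation. Avoid dismantling the zinc-binding motif, which has a structural role.
2. Knock in the inactive candidates alongside your planned allele. Add a catalytic-domain deletion only if it leaves the relevant binding region whole, which is doubtful here because that domain also binds DNA and nucleosomes.
3. In independent clones, check protein level and measure cGAMP after DNA transfection.
4. Tabulate activity against fork speed.

One inactive allele with normal forks argues that synthesis is dispensable, whatever the others do. Check that line for traces of cGAMP. If every allele resembles the knockout, catalysis becomes a likelier explanation but stays unproven, particularly as DNA binding itself could slow forks.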